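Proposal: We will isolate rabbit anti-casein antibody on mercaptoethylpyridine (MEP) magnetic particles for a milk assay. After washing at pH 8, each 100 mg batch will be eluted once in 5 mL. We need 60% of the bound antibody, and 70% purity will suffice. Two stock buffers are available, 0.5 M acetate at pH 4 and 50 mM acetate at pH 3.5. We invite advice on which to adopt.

Review: The elution is a single contact between a dense solid and a fixed volume. There, the pH on the bottle can be a poor guide to release, since the supply of buffer is limited and freed protein stays beside the binding sites. MEP releases by charge repulsion, which makes the more acidic stock attractive, but at your 20 mg/mL it could leave most of the product behind.

I favour the first stock. In concentrated MEP suspensions, dilute acetate can release less than a fifth at pH 4 and do no better at 3.5. With 0.5 M at pH 4, expect roughly 75% release, with purity falling from above 90% to about 75%. That would meet both targets. The gain probably reflects buffering, salt or both.

The evidence across laboratories is mixed, so include a pilot at your real loading. Mix aliquots for ten minutes at 20 mg/mL with each stock and with 0.25 M acetate, pH 4. Measure antibody specifically, because total protein flatters strong buffer, check albumin on a gel, and choose the weakest that meets both targets.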